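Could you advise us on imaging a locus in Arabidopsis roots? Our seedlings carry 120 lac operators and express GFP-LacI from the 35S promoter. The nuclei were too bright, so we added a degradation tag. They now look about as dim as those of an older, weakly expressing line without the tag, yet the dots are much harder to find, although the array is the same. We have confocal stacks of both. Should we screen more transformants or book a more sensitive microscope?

I would change the construct first. Equally dim nuclei suggest similar free protein, but occupancy also depends on how long bound protein lasts. If the tag gets LacI destroyed on the DNA, it adds a second off-rate and raises the apparent Kd by 1 + kdeg/koff, where kdeg/koff is the ratio of degradation to dissociation. That can be large for such a slow dissociator. More transformants would all share the problem.

1. Replace 35S with a weak promoter and remove the degradation tag. This matters most.
2. While cloning, place GFP at LacI's C-terminus, away from the DNA-binding domain.
3. Image a spread of expression levels at fixed settings and similar tissue depth, with unlabelled roots for autofluorescence.
4. Plot background-subtracted dot intensity against surrounding nuclear intensity, separately for each construct.
5. Keep the dimmest stable line whose dots are near the plateau.

A roughly tenfold loss is plausible, but that figure comes from one degron in yeast, and direct interference by the tag could contribute. Comparing your curves at equal background will give the figure for roots.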